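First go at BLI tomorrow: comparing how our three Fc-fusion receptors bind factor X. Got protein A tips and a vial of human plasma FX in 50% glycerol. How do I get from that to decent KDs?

Capture each receptor on the protein A tips and dip into a factor X dilution series. That keeps the dimeric partner on the surface and gives you the best chance of 1:1 binding. Use 20 mM HEPES, 150 mM NaCl, 5 mM CaCl2, 0.1% IgG-free BSA and 0.02% Tween 20 at pH 7.4 throughout. Factor X needs calcium, so avoid phosphate, citrate and EDTA.

The main trap is glycerol, since mismatched wells cause signal steps. Exchange what you need into BSA-free, detergent-free buffer with a spin desalting column and remeasure A280 (1 mg/mL reads about 1.16 and is 17 µM). If protein is scarce, dilute directly and match the glycerol in every baseline, sample and dissociation well.

Soak tips for at least ten minutes. On a standard Octet, use 200 µL per well in a black plate at 25 or 30 °C and 1,000 rpm. Load receptors at about 5 µg/mL to similar levels, around 0.5 to 1 nm, then run a 120 second baseline, 180 second association and 300 to 600 second dissociation. Scout with 10, 100 and 1,000 nM factor X, then run six threefold dilutions centred on each apparent KD.

Subtract a loaded tip in buffer to correct drift, and test an irrelevant Fc protein against the highest factor X concentration. If that control binds, trace plasma IgG may be reaching free protein A, so block with excess Fc after loading. Fresh tips are simplest, although 10 mM glycine at pH 1.7 and reloading also works.

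Fit globally to a 1:1 model and check the residuals. If the kinetics are too fast, fit the plateaus instead, and if these never approach saturation, report KD as a lower limit. Repeat with fresh dilutions on two more days before trusting a twofold difference between receptors.

Plasma factor X can carry traces of the active protease factor Xa. Your receptors may be unaffected, but if one has an Xa-cleavable linker or loses signal while in factor X, inactivate the Xa by treating the factor X with 125 µM GGACK (EGR chloromethyl ketone) for 30 minutes on ice before desalting. Compare with mock-treated factor X on fresh tips, and if the curves differ, use the treated stock for all three.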